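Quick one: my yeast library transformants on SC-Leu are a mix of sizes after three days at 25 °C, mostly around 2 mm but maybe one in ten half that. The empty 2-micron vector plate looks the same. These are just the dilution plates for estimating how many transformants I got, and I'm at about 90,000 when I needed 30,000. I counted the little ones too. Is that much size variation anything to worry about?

No, that's normal. Cells recover from transformation at different rates and 2-micron copy number varies between transformants, so you get a spread of sizes, especially after only three days at 25 °C. Since the empty vector looks the same, there's no reason to blame the inserts.

You were right to count the little ones, as a 1 mm colony on SC-Leu is almost certainly a real transformant. Even without them you'd have about 81,000, well over twice what you needed.

Go ahead with the screen. If you're pooling or replica plating from the main plates, an extra day will help the slower colonies be represented.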